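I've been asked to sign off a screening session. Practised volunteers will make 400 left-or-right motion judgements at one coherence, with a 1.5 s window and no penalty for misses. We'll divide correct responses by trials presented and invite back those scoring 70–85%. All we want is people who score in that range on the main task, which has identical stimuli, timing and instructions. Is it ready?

A learnable time limit makes me pause, since people may accept thinner evidence as it approaches. In tasks like this, accuracy can sink to about chance at the deadline with almost no misses. Reports are mixed, so I'd have to check that before predicting late accuracy from a fixed-bound model.

But am I predicting any such thing? I'm counting correct answers under the very conditions that we'll use later. Any late guesses are already in that count, and they belong there, because the main task has the same window. However they arise, the score measures what we want. I'll approve the 400 trials and select on plain proportion correct.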